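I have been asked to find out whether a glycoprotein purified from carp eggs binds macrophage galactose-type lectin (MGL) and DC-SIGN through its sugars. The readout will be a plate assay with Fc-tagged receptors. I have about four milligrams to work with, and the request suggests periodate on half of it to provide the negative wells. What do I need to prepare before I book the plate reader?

I should prepare three forms, native, oxidized and PNGase F-digested, and test both receptors against all of them. The oxidized portion counts as a chemically modified ligand. Periodate turns vicinal diols into reactive aldehydes and leaves other sugar residues intact, so I have no grounds for calling those wells negative.

On certain mollusk hemocyanins coated on plates, oxidation increases MGL binding even as it decreases mannose receptor and TLR4 binding. Whether a fish egg protein behaves that way is unsettled, so I will assume no direction for either receptor. With only the two suggested samples, I could easily mistake a steady or higher signal for binding that needs no sugar.

The digest will not be guaranteed sugar-free either. Its value is that a change seen after oxidation, and absent after digestion, stands out as specific to periodate.

I will set aside one milligram for each form and keep the fourth in reserve. Then I will exchange all three into the same buffer and coat them side by side, at one concentration, overnight at 4 °C.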